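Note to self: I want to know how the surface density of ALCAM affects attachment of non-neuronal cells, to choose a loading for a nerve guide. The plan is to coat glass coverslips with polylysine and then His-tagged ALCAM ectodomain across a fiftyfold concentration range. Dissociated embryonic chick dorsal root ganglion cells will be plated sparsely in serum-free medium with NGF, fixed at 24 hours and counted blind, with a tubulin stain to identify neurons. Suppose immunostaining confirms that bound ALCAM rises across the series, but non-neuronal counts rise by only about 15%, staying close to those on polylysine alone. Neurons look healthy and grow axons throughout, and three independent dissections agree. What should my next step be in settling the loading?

Bound ALCAM rises across the series, yet non-neuronal counts move by only about 15% and stay near the polylysine value. Before turning that into a loading, I need to ask whether this assay had room to show an effect.

Failed coating is unlikely given the staining, although staining does not prove that the protein is well oriented. Three agreeing dissections and blind counting argue against noise or bias. Healthy neurons make toxicity unlikely, and sparse plating limits attachment to other cells. Serum-free medium removes the main outside source of competing adhesive proteins. The axons tell me little about ALCAM activity, since polylysine and NGF can support them anyway.

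That same point applies to attachment. Polylysine holds cells electrostatically, and over 24 hours it may capture nearly every viable cell that settles. ALCAM could then change adhesion considerably with almost no cells left to recruit. The control is therefore compatible both with weak ALCAM activity and with a ceiling set by the undercoat. Counts at that time also include survival and some division.

More concentrations or dissections on the same surface would only measure the ambiguity more precisely. Choosing the lowest loading because the curve is flat would also be premature, since a guide without polylysine could behave quite differently. What I need is a background on which cells attach poorly unless ALCAM holds them.

My next step is to repeat the series on a low-adhesion PEG surface carrying nickel-NTA to capture the His tag, counting non-neuronal cells as a fraction of those plated after two hours and a standardized gentle rinse. I will include that surface without ALCAM to confirm low background attachment, and repeat the staining to confirm graded density. The loading will come from that curve. I am confident that the present data cannot settle it, but only moderately confident that a stronger dependence will emerge once the polylysine is out of the way.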